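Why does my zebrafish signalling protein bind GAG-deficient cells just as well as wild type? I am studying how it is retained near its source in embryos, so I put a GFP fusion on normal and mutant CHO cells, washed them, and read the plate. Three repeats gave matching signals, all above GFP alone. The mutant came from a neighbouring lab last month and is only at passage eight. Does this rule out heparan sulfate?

It does not yet, because your mutant flask may contain cells that make heparan sulfate (HS). They can become the majority within weeks, even at low passage. A plate reader averages over them, and if nine cells in ten bind like wild type, you keep only a tenth of the real difference. All three repeats would share that fault.

There is little evidence on how common this is, so test your culture directly. At your next binding experiment, let trypsinised cells from both lines recover in medium for about an hour, stain with 10E4, and run flow cytometry with a viability dye and a secondary-only tube. Look at the whole histogram.

If some mutant cells are positive, plate at 0.5–1 cell per well, confirm single colonies, and screen about twenty. Freeze a negative clone and a positive sibling, compare their binding on ice, and restain whenever you use them. Heparin competition is a useful cross-check, although failure to compete does not exclude HS binding.

If the mutant is entirely negative and wild type is positive, matching signals support HS independence in this assay.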